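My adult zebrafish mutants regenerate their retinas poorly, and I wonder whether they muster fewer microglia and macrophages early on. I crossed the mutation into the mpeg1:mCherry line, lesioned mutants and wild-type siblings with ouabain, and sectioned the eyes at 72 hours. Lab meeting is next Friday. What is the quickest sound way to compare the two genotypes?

A quick tally of red cells would understate both responses, and could make altered reporter expression look like a shortage of cells in your mutants. At 72 hours, mCherry is absent from many apparent macrophages, although it covers essentially all leukocytes before injury. Run an overnight L-plastin stain and count all positive cells with intact nuclei, disregarding their reporter signal. Before Friday, also check adjacent sections from both genotypes with Mpx and H&E. Present the counts as microglia plus macrophages only if neutrophils are uncommon and debris-filled, macrophage-like cells predominate.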